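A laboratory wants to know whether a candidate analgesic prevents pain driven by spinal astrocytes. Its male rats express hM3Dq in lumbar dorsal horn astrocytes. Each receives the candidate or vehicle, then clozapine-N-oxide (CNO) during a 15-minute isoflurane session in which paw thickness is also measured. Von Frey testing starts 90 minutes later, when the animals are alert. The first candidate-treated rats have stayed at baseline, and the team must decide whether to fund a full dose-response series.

Calling these normal thresholds protection would credit the compound with preventing something that probably never developed. Touch and movement in the first minutes of astrocyte Gq activation appear to decide whether nociceptive synapses strengthen or weaken. An anesthetized rat lacks that input, so even vehicle-treated animals should stay near baseline, however alert they are at testing. Equal anesthesia across groups cannot bring the effect back.

Rebuild the assay before funding the series. Move paw measurements to another day. Give habituated, awake rats CNO at 3 mg/kg intraperitoneally, release them immediately, and record activity for at least 15 minutes. Include control-vector rats given CNO under each treatment, and test at 1.5, 4.5, 24 and 48 hours.

For each treatment, calculate E as the mean change from baseline in hM3Dq rats minus that in control-vector rats. Only when E(vehicle) is clearly negative can protection be estimated, as 1 − E(candidate)/E(vehicle).

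Evidence for the sensory explanation comes mainly from synaptic recordings, so check it locally by comparing awake and anesthetized dosing in vehicle-treated rats.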